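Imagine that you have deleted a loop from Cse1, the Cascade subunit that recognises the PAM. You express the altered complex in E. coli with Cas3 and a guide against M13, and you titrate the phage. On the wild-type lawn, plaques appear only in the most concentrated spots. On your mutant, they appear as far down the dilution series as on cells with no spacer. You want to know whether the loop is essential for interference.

You cannot tell yet. That impressive wild-type protection says nothing about sensitivity to weak defence, which rounds of reinfection can apparently hide. Ask instead whether a plasmid can establish itself. Induce first, make the cells competent, and give separate aliquots empty vector, target plasmid or a target with an escape mutation. Do this with three independent batches. Divide empty efficiency by target efficiency, and compare that ratio with the no-spacer strain's. If it is consistently higher, while escape matches empty, interference survives. This advantage rests on few cases, so run a known weak mutant alongside.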